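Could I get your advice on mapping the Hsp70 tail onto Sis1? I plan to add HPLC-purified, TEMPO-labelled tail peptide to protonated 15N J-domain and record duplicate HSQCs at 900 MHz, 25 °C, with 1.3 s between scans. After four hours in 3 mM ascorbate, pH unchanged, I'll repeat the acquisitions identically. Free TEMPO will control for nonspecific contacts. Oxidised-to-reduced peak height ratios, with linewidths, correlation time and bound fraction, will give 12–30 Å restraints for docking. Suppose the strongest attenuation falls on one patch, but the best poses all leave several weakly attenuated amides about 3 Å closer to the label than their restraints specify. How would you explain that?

Your signal starts as proton magnetisation recovered between scans. In a protonated protein at 900 MHz, recovery takes roughly a second or more, so 1.3 s leaves some behind. Active TEMPO speeds recovery, and spin diffusion spreads that benefit to distant amides. Ascorbate removes it, so identical acquisitions start with unequal magnetisation. Your conversion then treats the ratio as purely transverse relaxation.

The size fits. Roughly, a 10% recovery advantage turns a ratio of 0.85 into 0.94, lengthening a 20 Å restraint by 3–4 Å, while strongly attenuated amides barely move. Free TEMPO won't reproduce the bound label's effect.

Label could also be inactive, unbound or incompletely reduced, but adding 3 Å at 20 Å requires over twofold error in the effective paramagnetic population. That is unlikely with your preparation and occupancy correction, and would distort short restraints too. Label mobility favours close approaches, generally making restraints too short.

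Most likely, unequal recovery has made your weak restraints too long, and the poses are nearer the truth. Repeat both states with a 5–6 s delay, or measure transverse relaxation enhancements using two time points. Those distances should shorten while the patch stays put. Until then, loosen their lower bounds.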